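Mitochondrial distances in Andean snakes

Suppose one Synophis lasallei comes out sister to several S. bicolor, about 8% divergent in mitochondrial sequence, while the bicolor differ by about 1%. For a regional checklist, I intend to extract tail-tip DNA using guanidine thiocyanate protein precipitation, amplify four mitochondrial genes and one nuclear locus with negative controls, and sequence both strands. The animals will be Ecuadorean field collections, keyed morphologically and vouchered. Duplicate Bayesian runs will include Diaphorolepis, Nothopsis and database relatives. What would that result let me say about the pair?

Mitochondrial distance comparisons were developed largely on fresh vertebrate tissue. They rely on intact DNA, mitochondrial copies outnumbering nuclear pseudogenes, and maternally inherited sequence that evolves quickly enough to separate close relatives. Promptly preserved snake tail tips have those properties. A pseudogene is unlikely to explain an 8% gap if the four genes agree and the coding sequences translate cleanly.

With only one lasallei, I would also consider whether it is a misidentified bicolor. But an ordinary bicolor should fall within or near the 1% cluster. To produce your result, the animal would have to be both wrongly keyed and from a deeply divergent lineage otherwise absent from your sample. Cryptic Andean lineages exist, but agreement between morphology and sequence favours the simpler reading, and the voucher keeps the name checkable.

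You could say that your lasallei is clearly distinct mitochondrially from the sampled bicolor, at about eight times their internal divergence, which supports listing them as separate species. Given good node support, call them sisters among the taxa sampled. One specimen cannot establish variation or monophyly within lasallei, and little difference at a slowly evolving nuclear locus would not undermine the listing.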